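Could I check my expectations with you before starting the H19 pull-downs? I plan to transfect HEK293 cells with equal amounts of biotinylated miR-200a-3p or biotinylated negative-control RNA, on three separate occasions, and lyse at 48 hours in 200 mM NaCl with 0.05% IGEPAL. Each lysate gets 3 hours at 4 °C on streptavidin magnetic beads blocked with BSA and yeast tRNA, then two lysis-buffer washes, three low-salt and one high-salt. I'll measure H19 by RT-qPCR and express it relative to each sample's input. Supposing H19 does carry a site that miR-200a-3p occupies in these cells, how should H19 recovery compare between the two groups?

The comparison depends on the biotinylated miRNA loading into Argonaute, binding its site and holding H19 through the washes. A short RNA duplex alone might be fragile, but Argonaute stabilises seed pairing, and your cold, mild lysis and salt washes are compatible with recovering such complexes. Some will be lost, and the tag can reduce loading, but nearly all specific capture would have to disappear to erase the difference. With the usual 3′-biotinylated duplex mimic, I would expect a lower yield at worst.

H19 is a long RNA, so it could also stick to the beads or to biotinylated RNA regardless of sequence. However, your negative control has the same tag, dose, beads and washes, so that background should appear in both groups. To mimic binding, the sticking would have to be severalfold greater with miR-200a-3p, and to hide binding, it would have to swamp specific capture. Neither is likely after BSA and tRNA blocking and six washes, including one at high salt.

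The mimic might also lower H19 abundance over 48 hours. Expressing recovery against each sample's own input accounts for that, provided enough H19 remains to measure, which your input Ct values will show.

You should therefore recover a larger fraction of input H19 with biotinylated miR-200a-3p than with the negative control, which should sit near background. Severalfold enrichment is a reasonable rough expectation, although the size depends on occupancy and capture efficiency, and the absolute percentage recovered may be small. The plan is sound for showing that association. If you later want to assign it to a particular site, mutating the seed match in H19 would be the next experiment.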